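A haemolysis assay is meant to grade bacteria by how well they burst red blood cells. With the pig gut bacterium Brachyspira hyodysenteriae, matching all cultures at one low density seems fair. Yet some isolates that look weak catch up with strong ones in denser cultures, for reasons nobody knows.

Now take polystyrene nanobeads in culture medium containing serum. A dose of ultrasound that leaves plain beads nicely dispersed can clump beads bearing amine groups, again for unknown reasons. In both cases, identical treatment suits the candidates unequally, and we mistake the result for an inherent defect.

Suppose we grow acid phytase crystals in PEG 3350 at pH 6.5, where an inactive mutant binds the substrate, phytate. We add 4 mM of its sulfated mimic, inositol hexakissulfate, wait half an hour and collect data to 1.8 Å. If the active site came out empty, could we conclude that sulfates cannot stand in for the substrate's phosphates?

Notice that we would be judging two molecules at a setting vouched for by only one. The pH is our culture density or ultrasound dose, and the mimic is the candidate we might condemn unfairly. Those comparisons can't tell us which way to move. You have to know that this inhibitor can be roughly a hundred times weaker at pH 5.5 than at 3.0, and invisible at 6.5. So an empty site would not justify that conclusion.

Measure inhibition across that range, holding substrate constant. Then transfer the crystals to the pH where inhibition is strongest and they still diffract. Use concentrated buffer, say 0.6 M glycine for pH 3.0, and nearly saturating inhibitor, about 9 mM, in both the soak and the cryoprotectant.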